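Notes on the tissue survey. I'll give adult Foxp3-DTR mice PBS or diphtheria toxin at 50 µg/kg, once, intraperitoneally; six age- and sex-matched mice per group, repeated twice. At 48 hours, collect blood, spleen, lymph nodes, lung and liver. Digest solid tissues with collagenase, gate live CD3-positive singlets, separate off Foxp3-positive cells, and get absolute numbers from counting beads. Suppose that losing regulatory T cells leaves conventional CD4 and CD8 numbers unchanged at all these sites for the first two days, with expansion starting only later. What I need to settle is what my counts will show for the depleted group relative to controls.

I'll start with what the toxin does besides removing regulatory cells. The dose is about 1 µg per mouse, and PBS does not control for toxicity or contaminating endotoxin, either of which could redistribute lymphocytes. However, ordinary mouse cells are roughly a thousandfold or more less sensitive than cells bearing the human receptor, and conventional mouse T cells express little Foxp3. One standard dose of a clean preparation is unlikely to shift their numbers much. Toxin-treated wild-type mice would settle any doubt about the lot.

Next I consider collagenase, whose accompanying proteases can trim surface markers, including CD4 and CD8, while digestion leaves some cells unrecovered. Beads measure what reaches the tube, so they cannot correct that loss. But creating a group difference would require recovery to differ between arms, and at 48 hours the tissues should not yet have the heavy inflammation that develops later.

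Finally, could dying regulatory cells lose Foxp3 staining and enter my conventional gate? They start at only about 10–15% of CD4 cells, most will have been cleared, and the viability gate removes most of the remainder. Any spillover should be a few percent at most.

On your supposition, I expect absolute Foxp3-negative CD4 and CD8 counts to match controls at all five sites, within ordinary scatter. Foxp3-positive counts should fall sharply, probably by around 90% or more. Total CD3 counts will dip slightly and conventional percentages will rise slightly through that subtraction alone, so the bead-based conventional counts are the right readout.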